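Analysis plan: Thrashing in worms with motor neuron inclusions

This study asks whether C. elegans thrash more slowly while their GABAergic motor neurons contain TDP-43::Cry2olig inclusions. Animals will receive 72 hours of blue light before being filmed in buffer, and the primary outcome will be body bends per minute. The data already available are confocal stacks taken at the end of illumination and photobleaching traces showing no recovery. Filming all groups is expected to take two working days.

Inclusion lifetime will be measured before any filming is scheduled. Independent cohorts will be imaged once each, to avoid reactivation, at 0, 1, 6, 12, 16 and 24 hours of darkness. Counts within 20 micrometers of the cell body will give R(t) = [N(t) − D(t)] / [N(0) − D(0)], with N and D denoting illuminated and age-matched unilluminated means. Reversal will be confirmed by predominantly nuclear fluorescence in intact neurons.

Flat photobleaching traces cannot replace this curve, because they miss losses spread over hours. Inclusions that are immobile at six hours may disappear by about twelve, so second-day animals could largely lack them. Published experience is inconsistent and that figure is approximate, so the window must be verified in this strain.

The primary analysis will include only sessions with R near one and inclusions confirmed in siblings. Illumination will be staggered to end just before each session. Comparators will be the same strain kept dark and illuminated Cry2olig-only worms, which will also undergo the imaging series. Recordings after overnight darkness will be analyzed separately as recovery.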